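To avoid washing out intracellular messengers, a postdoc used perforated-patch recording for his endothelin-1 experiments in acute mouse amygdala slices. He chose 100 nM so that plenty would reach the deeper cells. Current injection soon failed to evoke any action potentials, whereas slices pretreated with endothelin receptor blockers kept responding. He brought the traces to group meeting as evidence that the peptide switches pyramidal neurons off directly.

Redo the experiment at about 200 pM, and let the behavior of the blood vessels decide the final dose. Vessels remain contractile after slicing, and from 1 nM upward endothelin-1 narrows them, recordings deteriorate and spikes are lost. Tissue movement is the probable link, and a perforated patch offers no protection from it. The blockers do not rescue the interpretation, because they act on vascular receptors too.

He should try 50, 100 and 200 pM, each on its own slice, while filming a large vessel close to the pipette. Once perforation has stabilized, he should take a baseline, then keep the highest dose that leaves the vessel unchanged and series resistance within 15% for 30 minutes. The filming is necessary because the suggested ceiling comes from limited, qualitative observation.

At that dose, he can compare firing and threshold current with time-matched vehicle recordings and repeat the blocker tests, including blockers alone. Neurons should fire less but still spike when driven hard enough. A modest effect is no reason to raise the concentration.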